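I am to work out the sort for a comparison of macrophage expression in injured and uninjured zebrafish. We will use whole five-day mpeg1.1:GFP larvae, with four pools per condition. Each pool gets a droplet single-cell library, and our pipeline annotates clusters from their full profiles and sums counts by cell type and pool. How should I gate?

My hesitation is that one marker can gather several populations under one name. Listeria typing suffers from this when a gene taken to indicate one lineage also occurs in another. Here, metaphocytes, dendritic-like cells, NK-like cells and neutrophils make mpeg1.1 too, and would pass GFP and autofluorescence gates into a bulk "macrophage" library.

But that requires GFP to have the final word on identity. In our design each cell is classified by its own transcriptome before anything is added up, so those populations get their own totals. GFP only has to enrich.

The standard sort will do, with no additional reporter. I'll set the threshold on nontransgenic siblings and collect live, non-autofluorescent, GFP-positive singlets.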